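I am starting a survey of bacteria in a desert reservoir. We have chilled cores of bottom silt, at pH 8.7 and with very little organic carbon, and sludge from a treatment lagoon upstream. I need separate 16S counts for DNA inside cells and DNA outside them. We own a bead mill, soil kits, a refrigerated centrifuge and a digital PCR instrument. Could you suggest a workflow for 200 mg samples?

Separate the cells from the silt before you lyse them. Milling everything seems more complete, but even 200 mg of solids can forfeit more DNA than attached cells contribute. In sediment like yours, recovery can fall below 1%, perhaps because particles bind DNA or shield cells.

1. To each silt portion, add 800 µL of 0.12 M sodium phosphate (pH 8) and 50 mg of acid-washed polyvinylpolypyrrolidone. Mix gently for two 5-minute periods, chilling between them.
2. Centrifuge at 500×g for 10 minutes at 4 °C and save the supernatant.
3. Wash and spin twice more with 400 µL of buffer, pooling the supernatants.
4. Centrifuge the pool at 10,000×g for 30 minutes at 4 °C. Purify extracellular DNA from the liquid without lysis.
5. Bead-beat just the cell pellet in kit lysis buffer.

Sludge may do better with its solids returned. Begin with 5-minute washes in phosphate-buffered saline, first with 5 mM EDTA, then with 0.125% trypsin followed by its inhibitor. Use the same spins, and lyse cells and solids together.

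The sediment evidence is narrow and results conflict across labs, so run a replicated pilot on both materials. Add distinguishable gram-positive cells, gram-negative cells and free DNA, about 10^7 copies each, and wait 15 minutes. With buffers held constant, extract the pellet, the solids and both combined. Assay unique single-copy targets by digital PCR, diluting to check inhibition.

Calculate percent recovery as 100 × copies per µL of eluate × elution volume ÷ copies added. Where the combination trails the pellet, discard the solids or extract them separately. Use these results to set elution volumes and dilutions.

Measure all three spikes in both fractions, since a few percent may cross over even without solids. Compare native 16S yields and community profiles too, because resident cells probably detach less readily. Finally, don't use cell-only extracts for eukaryotes, as the slow spin removes larger cells.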